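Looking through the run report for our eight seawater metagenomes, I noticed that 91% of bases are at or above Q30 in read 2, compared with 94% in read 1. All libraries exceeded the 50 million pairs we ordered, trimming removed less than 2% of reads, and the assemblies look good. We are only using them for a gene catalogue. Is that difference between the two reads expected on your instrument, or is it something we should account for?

Yes, that difference is expected with Illumina paired-end sequencing, and you don't need to account for it. Read 2 is usually a few percentage points lower because it is sequenced later, after the clusters have been through the first read and resynthesis. At 91% Q30 it is good data, and your yields, minimal trimming losses and assemblies all agree.

Carry on with the reads and assemblies you have. Extra trimming of read 2 would only cost you coverage. For the catalogue, a standard route is to:

- Predict genes with Prodigal in metagenome mode on contigs of at least 500 bp.
- Cluster them across all eight samples with MMseqs2 or CD-HIT-EST, at 95% nucleotide identity and 90% coverage of the shorter gene.
- Map both reads back for abundances, normalizing for gene length and sequencing depth.

Add a sample prefix to the contig names before merging, since assemblers reuse the same identifiers.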